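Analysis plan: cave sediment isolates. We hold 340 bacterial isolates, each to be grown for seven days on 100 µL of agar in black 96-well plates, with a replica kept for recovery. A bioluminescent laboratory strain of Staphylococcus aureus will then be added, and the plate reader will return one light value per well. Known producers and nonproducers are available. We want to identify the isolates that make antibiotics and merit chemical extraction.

The reporter will be added in nutrient broth, at 100 µL per well and 5 × 10^5 CFU/mL. In an agar overlay, cells can survive at the wall, apparently beyond the reach of poorly diffusing antibiotics. Because uninhibited light is at least a thousand times background, a rim retaining 1% would conceal a producer.

Triplicate plates will be incubated humidified at 30°C and read at 24 and 48 hours. A hit must fall at or below the mean of reporter-free blanks plus four standard deviations (SD). Partial dimming will not count, since competing nonproducers also cause it.

Before scoring unknowns, we will verify that this threshold separates our known strains, including a hydrophobic-antibiotic producer, and image one plate for rims. Using reporter-only wells, we will aim for Z′ above 0.5, where Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean).

Calls will be yes or no, without potency rankings, and weak producers may be missed. Hits will be checked for strong acidification and confirmed by inhibition zones or extracts tested in broth.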